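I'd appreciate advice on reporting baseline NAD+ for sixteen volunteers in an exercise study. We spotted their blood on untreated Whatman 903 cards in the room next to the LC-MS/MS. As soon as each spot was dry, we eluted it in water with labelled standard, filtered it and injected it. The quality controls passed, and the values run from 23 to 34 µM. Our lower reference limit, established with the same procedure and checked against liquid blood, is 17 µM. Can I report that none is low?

Yes, you can. A reassuring NAD+ result becomes doubtful when a water eluate has been stored, even at −20 °C, because the concentration can rise during the wait and conceal a deficiency. Yours went directly from elution to injection, so there was no such wait. Any loss during drying would push results downward, and your reference limit already reflects the same handling.

Proceed with your normal reporting.

1. Confirm that all sixteen results lie within the calibrated range and that the peaks and internal standard responses meet your usual criteria.
2. Compare each result with 17 µM, allowing for your assay's ordinary uncertainty. Your lowest value is 6 µM above that limit.
3. Give the individual concentrations or their median and range, and state that no volunteer fell below the laboratory's reference limit.
4. In the methods, record the card type, the drying time and the fact that analysis followed elution immediately.

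These measurements need no adjustment, and there is no reason to call the volunteers back for more blood.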